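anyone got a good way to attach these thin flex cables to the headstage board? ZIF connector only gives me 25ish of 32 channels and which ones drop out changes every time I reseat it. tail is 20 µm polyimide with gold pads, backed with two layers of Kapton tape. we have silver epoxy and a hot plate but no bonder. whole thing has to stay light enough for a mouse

Your tail is probably the wrong thickness, since dropouts that move suggest poor contact pressure or alignment. Most ZIFs want 200 or 300 µm, and two tape layers usually leave you near 150 µm.

1. Check the datasheet and measure the tail with a micrometer.
2. Replace the tape, whose adhesive creeps, with a rigid polyimide or PET shim, thinly epoxied behind the pads to reach the specified total.
3. Cut the shim to the slot width so the pads can't wander sideways.
4. Reseat five times, checking impedances in saline, then add strain relief.

If it still drops channels, try a fresh connector. Failing that, silver epoxy the tail to a thin adapter board, one tiny dot per pad, cure around 80 °C per the datasheet, check for shorts and pot it sparingly.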